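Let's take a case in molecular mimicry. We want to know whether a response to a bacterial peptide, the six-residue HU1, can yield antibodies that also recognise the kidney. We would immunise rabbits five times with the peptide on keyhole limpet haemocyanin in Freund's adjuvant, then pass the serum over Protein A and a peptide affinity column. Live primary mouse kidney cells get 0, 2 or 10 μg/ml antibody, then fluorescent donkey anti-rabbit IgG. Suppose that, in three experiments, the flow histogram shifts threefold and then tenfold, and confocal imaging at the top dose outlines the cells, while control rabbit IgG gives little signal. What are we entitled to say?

Let's ask what else could light up these cells. Rabbit IgG might simply stick, bind Fc receptors or enter dead cells, or the secondary might bind by itself. But control rabbit IgG at a matched dose has the same opportunities and gives little signal. We also see outlines on live cells, as expected for surface binding.

Could passenger antibodies be responsible? Haemocyanin and Freund's adjuvant raise plenty of antibodies that our control lacks. However, the peptide column should remove nearly all of them, provided it carries no haemocyanin. If a rough few percent remained, we would have a few tenths of a microgram per millilitre at the top dose, and only a small part of that would plausibly recognise mouse kidney. That is an unlikely source of a tenfold shift, with a clear shift already at 2 μg/ml.

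So we can reasonably say that immunising with HU1 can yield peptide-binding antibodies that also recognise the surface of mouse kidney cells, as mimicry predicts. Blocking with free HU1, against a scrambled peptide, would directly confirm that the same binding sites are involved. We have not identified the antigen, or shown that it is kidney-specific, that infection raises such antibodies, or that they cause injury.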